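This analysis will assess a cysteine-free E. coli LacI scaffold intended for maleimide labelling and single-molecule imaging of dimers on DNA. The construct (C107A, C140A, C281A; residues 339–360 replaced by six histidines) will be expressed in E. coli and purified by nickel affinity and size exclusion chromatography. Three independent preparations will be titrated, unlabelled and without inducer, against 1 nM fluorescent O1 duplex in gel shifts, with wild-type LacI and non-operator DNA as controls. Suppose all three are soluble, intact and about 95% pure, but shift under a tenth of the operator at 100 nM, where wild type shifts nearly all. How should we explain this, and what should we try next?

Shifting under a tenth of the operator at 100 nM implies an apparent dissociation constant of roughly a micromolar or worse, orders of magnitude weaker than normal. The wild-type control shows that the assay works, and no dye is present to blame. Solubility and purity, however, do not establish that the protein is a dimer, which tight operator binding requires.

The truncation is one suspect. Removing residues 339–360 eliminates the tetramerization helix, but such truncated repressors ordinarily remain dimeric and bind O1 well at 100 nM. The histidine tag lies far from the DNA-binding headpiece. Neither change alone should cause so large a loss.

The cysteine substitutions become more serious in this background. C281 lies in the monomer–monomer interface, beside Y282, where mutation can make LacI monomeric. Full-length repressor tolerates many changes at 281, but its C-terminal helical bundle also helps hold the subunits together. Once that support is removed, assembly depends on the core interface alone, and an otherwise mild substitution can leave folded, soluble monomers. C107A and C140A could contribute, but are less obvious candidates.

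The likeliest explanation is therefore failed dimerization caused by C281A combined with the truncation. The size exclusion profiles should be compared with a truncated construct retaining its cysteines, ideally using light scattering to distinguish roughly 37 kDa from 75 kDa. The next construct should restore C281 while keeping C107A, C140A and the truncation. Because C281 is largely buried, it should react little with maleimide, which can be checked before adding an exposed labelling cysteine. Operator binding should then be confirmed before and after labelling.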